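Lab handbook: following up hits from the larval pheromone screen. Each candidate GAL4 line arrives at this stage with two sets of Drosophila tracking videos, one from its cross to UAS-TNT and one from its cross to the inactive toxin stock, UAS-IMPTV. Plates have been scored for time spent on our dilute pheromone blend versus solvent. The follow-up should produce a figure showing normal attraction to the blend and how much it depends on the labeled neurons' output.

Both screening groups express a toxin protein, and even the inactive one can lower attraction partway toward the silenced level.

1. Cross UAS-TNT to the driver's empty landing site stock, because normal attraction must come from larvae expressing neither toxin.
2. Run all three genotypes together in matched backgrounds, so day and ancestry cannot explain differences.
3. Calculate pairwise Tukey intervals across plates to separate losses without cleavage from further losses through silencing.
4. Label only the non-expressing group "normal", since IMPTV may underestimate attraction.
5. Repeat for each driver, stimulus and dose, because the impairment is sometimes absent.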